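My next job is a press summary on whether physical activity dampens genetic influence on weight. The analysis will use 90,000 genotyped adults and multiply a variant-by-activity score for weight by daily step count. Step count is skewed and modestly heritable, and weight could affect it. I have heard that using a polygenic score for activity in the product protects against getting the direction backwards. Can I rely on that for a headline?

I need activity's additive score in the product, then the whole analysis repeated with the traits exchanged. If weight substantially modifies activity's genetics, the step-count product contains weight itself and gives false positives. The substitution holds those near 5% in large simulated samples with strong scores, but our skewed, modestly heritable exposure might fare worse. I will request matched simulations on our genotypes. Given about 5% false positives and useful power both ways, a dampening result in our direction alone earns "may dampen". Otherwise, that claim stays out of the summary.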